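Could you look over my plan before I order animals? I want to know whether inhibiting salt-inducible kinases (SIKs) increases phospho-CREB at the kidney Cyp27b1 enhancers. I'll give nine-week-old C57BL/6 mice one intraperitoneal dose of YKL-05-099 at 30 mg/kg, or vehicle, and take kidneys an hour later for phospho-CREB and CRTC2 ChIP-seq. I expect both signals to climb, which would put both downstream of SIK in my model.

Make SK-124 your lead drug, at 40 mg/kg in 15% hydroxypropyl-β-cyclodextrin. YKL-05-099 raises parathyroid hormone (PTH) within about an hour, and that hormone probably accounts for its severalfold phospho-CREB increase. SK-124 recruits CRTC2 to these enhancers while raising neither PTH nor phospho-CREB.

Keep YKL-05-099 for comparison, and add a PTH-injected group harvested at 30 minutes. Because labs get differing results, assay serum PTH at 0.5, 1 and 3 hours and at harvest, against each drug's own vehicle. Put a signal downstream of SIK only if it also appears when PTH stays flat.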